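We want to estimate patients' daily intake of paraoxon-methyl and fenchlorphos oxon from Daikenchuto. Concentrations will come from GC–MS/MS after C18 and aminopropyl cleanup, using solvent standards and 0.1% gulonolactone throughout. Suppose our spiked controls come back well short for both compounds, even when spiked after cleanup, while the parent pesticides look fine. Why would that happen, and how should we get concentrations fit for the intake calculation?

Expect that pattern. Under your conditions these oxons give about half the response they should, so your intake estimates would be halved too. Because the shortfall occurs in extract spiked after cleanup, improving extraction won't remove it.

The cause is unsettled. Gulonolactone may interact with the matrix, which would fit the fact that apparent recoveries are acceptable without it. The oxons might instead break down in the vial or hot inlet independently of the protectant. The following plan measures the bias without choosing between those explanations.

Start by adding both oxons at the residue limit to finished blank extract and to solvent, each with gulonolactone. After your normal wait before injection, run three alternating pairs. Deduct any signal in unspiced blank extract, meaning extract with no oxon added, then divide the extract mean by the solvent mean.

Abandon solvent calibration for a ratio below 0.70. For 0.70–1.20 with relative standard deviation up to 20%, retain it only when pre-extraction spikes also satisfy those limits against fresh standards. Follow up any other outcome.

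Where the ratio is low, try calibration in blank extract or standard addition, matching the standing time of standards and samples. Both are only candidate remedies, so verify your choice with independent pre-extraction spikes across the reporting range, requiring 70–120% recovery and the same precision. Low residues matter for intake, and matrix-matched curves can become nonlinear around a tenth of the limit.

You can also test omitting gulonolactone, provided you revalidate every analyte, since others may rely on it. Don't switch to primary secondary amine cleanup as a shortcut, because both oxons recover similarly poorly after it even without protectant.

Finally, requantify with the verified method. Multiply each concentration in µg/g by the daily dose in grams, divide by body weight in kilograms, and report that intake.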